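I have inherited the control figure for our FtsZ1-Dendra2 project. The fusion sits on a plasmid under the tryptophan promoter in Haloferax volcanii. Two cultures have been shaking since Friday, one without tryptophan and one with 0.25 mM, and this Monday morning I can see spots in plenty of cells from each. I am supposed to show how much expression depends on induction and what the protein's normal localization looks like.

I could score cells as spotted or unspotted, but the flasks might tie while their spots differ tenfold in brightness. The promoter leaks once growth stops, and it probably takes little FtsZ1 to form something visible. I should expect several small, dim spots without tryptophan and one big, bright one with it. Nor can I call the induced pattern normal, since even this modest dose, given continuously, probably creates inclusion bodies.

First, I will confirm that trpA is on the plasmid or chromosome and keep all precultures free of tryptophan. Feeding an auxotroph would already induce it.

Second, I will dilute into fresh medium and allow 12 to 18 hours for a low baseline. Parallel cultures will receive doses between 0 and 0.25 mM at dilution.

Third, I will fix acquisition settings that span at least a tenfold difference without clipping. Scaling the display to induced foci may make the other cells look empty, so I will include a labelled, rescaled panel. Its maximum will start at a tenth of the induced maximum above background, and I will refine it from my measurements.

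Fourth, I will report spot count, size and intensity beside the share of cells with foci, keeping rings separate. Cellular intensity will be mean pixel value minus background, plotted on a log scale alongside plasmid-free cells.

Fifth, and most important for the localization claim, I will image regrowth at 0, 6, 12 and 18 hours, including Friday's induced culture diluted with tryptophan. Uninduced spots should give way to midcell rings around hour 6 and vanish by about hour 12, though faint rings may stay. If lone bright foci hang on, I will reduce or shorten induction.

The tenfold figure is only a starting estimate with thin support, so I need my own ratio from a single plasmid backbone. Without biochemistry, my legend will say "probable aggregates".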